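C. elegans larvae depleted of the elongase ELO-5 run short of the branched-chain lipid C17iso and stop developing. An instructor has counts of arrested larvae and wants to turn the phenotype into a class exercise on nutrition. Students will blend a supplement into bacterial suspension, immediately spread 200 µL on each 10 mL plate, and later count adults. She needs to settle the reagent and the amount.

The usual choice would be free C17iso, but with last-minute mixing a free fatty acid can leave worms unrescued even when it is exactly what they lack.

Consider how an adult comes to be counted. The supplement must enter the larva, and it must then relieve the deficiency. Failure at either step produces the same arrested animal. The count therefore tests the nutritional requirement only when delivery works. It follows that she should buy C17iso methyl ester, a form that can rescue at 100 µM. Esters are presumed to cross membranes more readily, though that explanation is unproven. A sodium salt offers no clear escape, since buffer makes it equivalent to the acid.

The dose refers to the agar, so stock volume equals target concentration × agar volume ÷ stock concentration. With 100 mM ester in ethanol, this is 0.1 mM × 10,000 µL ÷ 100 mM, or 10 µL. Using the lawn volume would supply fiftyfold too little.

Students should add this just before spreading and give controls equal ethanol. Direct evidence on chemical form is sparse, so matched free-acid plates make a useful check.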